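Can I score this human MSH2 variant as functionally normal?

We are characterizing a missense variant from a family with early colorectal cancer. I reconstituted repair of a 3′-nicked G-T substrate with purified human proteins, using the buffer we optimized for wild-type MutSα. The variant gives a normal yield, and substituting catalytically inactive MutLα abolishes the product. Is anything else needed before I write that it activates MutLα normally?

Such data can arise in two ways. Either the variant works properly, or the buffer is forgiving enough that a weakened protein still triggers MutLα. Inactive MutLα abolishes repair in both cases, so that control cannot separate them.

Salt is the variable to check, because an activation defect can be invisible at 100 mM KCl and severe at 140 mM. The evidence is limited and comes from yeast proteins, so establish the useful range for your human system.

First, work out total salt as Σ(concentration × volume added)/reaction volume, including every protein stock, and equalize it between tubes. Then compare variant and wild type at 100 and 140 mM, lowering the upper value if necessary to keep wild type fully active. At those same totals, measure nicking without EXO1, RPA and polymerase, since a long repair incubation can understate a partial defect.

Report background-subtracted variant activity as a fraction of background-subtracted wild type at each concentration, using three or more experiments. A declining fraction indicates salt-sensitive impairment. A steady one still needs support from cells.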